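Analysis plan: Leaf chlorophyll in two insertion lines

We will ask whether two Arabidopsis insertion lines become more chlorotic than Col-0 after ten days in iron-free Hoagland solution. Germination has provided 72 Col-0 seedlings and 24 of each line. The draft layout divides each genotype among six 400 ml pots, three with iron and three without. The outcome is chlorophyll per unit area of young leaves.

We will revise the layout to one plant per pot, adding pots for replication and keeping manganese and zinc at full strength. Iron starvation increases uptake of both metals, which probably aggravates chlorosis. Supply per plant equals concentration × volume ÷ plant number, so the draft gives each mutant three times the wild type's share and could make it look falsely sensitive.

We will then test the genotype-by-iron interaction, with pots as replicates. Because evidence for the density effect comes from one accession, spare seedlings will be used to check it at several densities.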